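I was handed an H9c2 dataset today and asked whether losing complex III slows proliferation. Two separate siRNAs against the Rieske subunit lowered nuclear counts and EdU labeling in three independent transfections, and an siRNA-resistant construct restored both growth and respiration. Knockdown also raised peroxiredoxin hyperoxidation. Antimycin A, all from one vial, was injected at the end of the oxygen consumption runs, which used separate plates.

The single vial makes me pause. When cells are grown in tens of micromolar antimycin, one lot can stop division while another hardly affects it, and the oxidative marker looks alike with both. If that were how this phenotype had been produced, I would want several lots compared before naming complex III.

Here, though, the cells that were counted never met antimycin. It only defined the nonmitochondrial oxygen consumption on other plates. Nothing in that vial could have slowed their growth, so I have no reason to order more lots.

I will do the ordinary knockdown analysis. For each transfection, I will calculate doublings as log2(final count/initial count) and subtract the value for the nontargeting control. I will show both siRNAs and the rescue separately, with confidence intervals, treating the transfection as the replicate. EdU labeling and respiration will go alongside.

Agreement between the siRNAs, together with rescue, addresses the off-target risk that applies here. If the estimates bear out the summary, I will report that depleting this complex III subunit slows proliferation under these conditions.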